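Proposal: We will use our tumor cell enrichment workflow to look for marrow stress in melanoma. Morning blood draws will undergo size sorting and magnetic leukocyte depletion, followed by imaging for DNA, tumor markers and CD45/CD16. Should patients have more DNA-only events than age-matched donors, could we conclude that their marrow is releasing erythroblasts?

Review: The inference treats each nucleus as evidence of a whole cell. Yet a purification that keeps large objects and removes those with certain surface proteins will also keep large remnants that have lost their surface. In this workflow those are bare nuclei, which can form roughly two thirds of DNA-only events, although that estimate rests on little evidence. An excess in patients could therefore be credited to the marrow with no change in erythroblasts at all.

The claim needs positive identification of both. Add glycophorin A, CD41 and fluorescent concanavalin A, setting the lectin threshold with intact cells and isolated nuclei. Count lectin-positive, lineage-negative objects without cytoplasm as bare nuclei. Together with leukocytes, erythroblasts and megakaryocytes, they can explain over 90% of background. Process donor blood identically, and base the marrow comparison on cells positive for glycophorin A alone, per milliliter of blood.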